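Selection on minimal medium is meant to recover fungal mutants that make their own nutrients. Yet dependent strains get through, possibly fed by other fungus and bacteria on the plate, and their nutritional defects are later mistaken for specific hits. In general, leaving something out of a recipe doesn't ensure that the sample goes without it.

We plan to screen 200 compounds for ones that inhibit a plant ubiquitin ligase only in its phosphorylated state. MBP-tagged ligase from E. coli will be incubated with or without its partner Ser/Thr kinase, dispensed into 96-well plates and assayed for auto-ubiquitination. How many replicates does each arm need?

The number depends on the contrast between the arms, and an arm defined by omission may have been supplied by its surroundings.

| Fungal selection | Ligase screen |
|---|---|
| Nutrient omitted | Kinase omitted |
| Neighbours may feed the mutant | Host kinases may modify the ligase |
| Strain seems self-sufficient | Ligase seems active without phosphate |

If both arms are phosphorylated, selective compounds will look unselective, whatever the replication. And although a fungus can be purified away from its feeders, bound phosphate stays with a protein.

Evidence from one ligase suggests that E. coli can add enough Ser/Thr phosphate to support activity, even where the protein has no kinase domain. Run a pilot first. Titrate lambda phosphatase, with 1 mM MnCl₂ for two hours at 30°C, until the phospho-blot stops fading. Repurify, and rephosphorylate a portion with kinase and 0.2 mM ATP for an hour. Compare both with as-purified and mock-treated ligase for phosphate and activity. If stripped ligase retains measurable activity, use the stripped and rephosphorylated forms as your arms, and choose replicate numbers from their scatter.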